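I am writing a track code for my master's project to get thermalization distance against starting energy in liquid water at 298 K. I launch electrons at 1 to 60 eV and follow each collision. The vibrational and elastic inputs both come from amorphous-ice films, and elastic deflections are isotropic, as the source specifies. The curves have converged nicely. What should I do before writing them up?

Best answer: Rerun with liquid-derived elastic mean free paths λ and their matching angular distributions, using σ = 1/(nλ) and n = 33.4 nm⁻³. You read the ice source correctly, but its scattering is too weak for liquid water, so your electrons wander too far, particularly under 20 eV. No single scale factor repairs the whole curve.

Then compare with photoinjection distances below 2.5 eV and with the radiolysis separation, about 7–8 nm root-mean-square, at 8–14 eV. Reports on this approach are mixed, so let both comparisons decide whether it works in your code.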